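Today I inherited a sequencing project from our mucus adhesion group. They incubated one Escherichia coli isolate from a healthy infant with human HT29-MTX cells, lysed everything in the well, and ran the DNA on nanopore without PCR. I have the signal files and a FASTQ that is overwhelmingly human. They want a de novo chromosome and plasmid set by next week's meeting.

I could just assemble whatever doesn't map to human, but what would be in that pile? It would include human repeats and probably poor reads, perhaps outnumbering the bacterial ones. I might hand over a knotted graph and satellite DNA labelled as plasmids.

I need positive evidence of origin. Since nobody amplified this DNA, Dam methylation survives, and I can read it without a bacterial reference. The FASTQ has probably lost any modification tags, so I'll basecall again for 6-methyladenine.

After human subtraction, I'll classify each read's Dam sites, calling those above 0.8 methylated and those below 0.2 unmethylated. My first rule will require three classified sites, with half or more methylated. The human reads will show me whether that is strict enough. Depth estimates, subsampling and assembly all come afterwards.

Then I'll confirm dam is present and check every circle for methylation and human repeats. Small plasmids could land among my rejects, so I'll search there and request PCR if unsure. The evidence for this filter is slim, so I'll assemble the full non-human pile and a size-matched random subset alongside.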